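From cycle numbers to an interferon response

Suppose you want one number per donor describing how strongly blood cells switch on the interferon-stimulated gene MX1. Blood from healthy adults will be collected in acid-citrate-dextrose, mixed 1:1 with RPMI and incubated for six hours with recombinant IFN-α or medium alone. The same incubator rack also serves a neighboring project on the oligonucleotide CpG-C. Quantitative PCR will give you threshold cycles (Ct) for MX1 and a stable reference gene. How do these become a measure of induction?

Each cycle roughly doubles the product, so starting abundance scales as 2^(−Ct). Subtract the reference Ct from MX1's to get ΔCt, then subtract the medium well's ΔCt from the treated well's to get ΔΔCt. Induction is 2^(−ΔΔCt).

This measures an interferon response provided the stimulus produces one. In blood handled this way, the oligonucleotides CpG-C and ORN-8L induce mainly inflammatory genes without an interferon signature, although laboratories' results differ, so their users should run a pilot. Your wells receive interferon itself, which induces its target genes in healthy blood. Apply the formula as usual.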